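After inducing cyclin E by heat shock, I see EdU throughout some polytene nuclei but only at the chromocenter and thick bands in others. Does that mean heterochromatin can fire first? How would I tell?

Probably not. Label confined to the chromocenter and thick bands is the classic late S pattern, and the likeliest explanation is that those nuclei were already replicating when you gave the heat shock. Endocycles are asynchronous, so cyclin E can push gap-phase nuclei into S while their neighbors finish an earlier round. Labeling throughout indicates early to middle S. A single pulse shows where forks are working, but not where that round began.

The quickest check is to compare induced larvae with unshocked siblings and with heat-shocked larvae lacking the transgene. Use a ten-minute EdU pulse at about 0, 30, 60, 70, 90 and 120 minutes of recovery, and score each pattern as a fraction of all nuclei, including unlabeled ones, in several animals per point.

- If the chromocenter class is equally common in the controls and present from the start, it reflects ongoing S phases.
- If it increases only after the widespread pattern, that fits the normal order, though induced salivary gland nuclei may stall in mid S and never show it.
- If it increases first, at the expense of unlabeled nuclei and only with the transgene, something more interesting is happening.

The direct test uses two labels. Give EdU just before the shock, wash it out, and give BrdU after induction. Detect BrdU with an antibody that doesn't recognize EdU, such as MoBU-1, and include single-label controls. Nuclei with both labels at the chromocenter were already in late S. Those with BrdU alone there are your candidates for heterochromatin going first.

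Even then, cyclin E could be restarting stalled forks or extending replication into normally underreplicated regions, which differs from starting a new S phase there. To claim early firing, you would need to show that those nuclei go on to replicate euchromatin, using two successive pulses after induction.

For salivary glands, it helps to use larvae shortly before pupation, when few nuclei label spontaneously. Shock for 30 minutes at 35 °C, since 37 °C scatters S phase entry, probably through uneven recovery of transcription. Expect entry about 70 to 90 minutes later, depending on your stock, and stay within three hours, after which induced and natural S phases are hard to tell apart. Also compare EdU with DAPI intensity, because dense regions can dominate a weakly labeled nucleus simply by containing more DNA.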